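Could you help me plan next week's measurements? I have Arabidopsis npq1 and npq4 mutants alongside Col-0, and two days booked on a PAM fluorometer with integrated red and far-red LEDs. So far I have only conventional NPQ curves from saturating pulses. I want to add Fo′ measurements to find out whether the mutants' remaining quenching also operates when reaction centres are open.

Open-centre quenching is read from a very small gap between Fo and Fo′, so both readings need the same measuring intensity. Integrated far-red can increase that intensity, potentially wiping out the gap in your mutants.

Begin with an inert fluorescent target at your final settings. Its signal with far-red, divided by its signal without, is g. Test a non-fluorescent target for offsets too.

For each plant, collect dark-adapted Fo and Fm. After each of several red intensities, collect Fo′ during ten seconds of far-red, then F′ and Fm′ just before and during a pulse. Continue pulsing half-minutely through five minutes of recovery.

Scale far-red readings by 1/g, then subtract photosystem I fluorescence everywhere, either measured or varied around 30% of Fo. Compare (Fo/Fo′ − 1) × Fm/Fo, the open value, with Fm/Fm′ − 1, the closed value.

Finally, fit Fm/F′ − 1 against the closed value within each leaf, using reopened points only. These almost simultaneous pairs give the open-to-closed ratio as a slope. If the two estimates disagree, revisit calibration and reopening.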